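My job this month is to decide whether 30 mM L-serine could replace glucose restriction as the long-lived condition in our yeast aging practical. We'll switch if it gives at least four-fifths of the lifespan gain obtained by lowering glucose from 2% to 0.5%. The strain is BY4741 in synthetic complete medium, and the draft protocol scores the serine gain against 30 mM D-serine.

I should measure both gains from untreated cultures in 2% glucose. D-serine is inactive at 5 mM but extends lifespan at 10–30 mM, so the draft would shortchange L-serine and could make us reject a good replacement. I'll age untreated, restricted, L-serine and D-serine cultures together in triplicate, then calculate (L − untreated)/(restricted − untreated) from mean lifespans, with a confidence interval. At 30 mM I expect a ratio near one or slightly above. I'll list D-serine's own gain separately and apply the four-fifths rule to that ratio.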